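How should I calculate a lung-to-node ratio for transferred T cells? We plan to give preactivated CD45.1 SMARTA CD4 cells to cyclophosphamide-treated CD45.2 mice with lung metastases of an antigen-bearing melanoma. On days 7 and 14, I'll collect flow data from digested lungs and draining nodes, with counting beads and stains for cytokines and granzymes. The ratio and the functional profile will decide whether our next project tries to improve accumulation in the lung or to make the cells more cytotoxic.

Count your donors as all live CD45.1-positive cells, with no CD4 gate above them. In this model, a large fraction lack CD4 a week after transfer, and that fraction is bigger in lung than in draining nodes. Gating on CD4 shrinks your numerator proportionally more than your denominator, so the error doesn't cancel.

It also skews the profile. CD4-negative donors less often make IFN-γ together with TNF-α or IL-2 at one week, and more often express granzymes A and B at about two. Without them, your cells look more polyfunctional and less cytotoxic than they are.

1. Record the purity and CD4 expression of the cells you inject, and skip CD4 enrichment at harvest.
2. Set the CD45.1 boundary on mice that received no cells.
3. Split the donors by CD4, taking proportions from unstimulated samples for each organ and day.
4. Compare CD4 on digested and undigested splenocytes, since enzymes sometimes strip it.
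5. Confirm that the negative donors express TCRβ, respond to cognate peptide, and lack CD8, B-cell, NK, myeloid and erythroid markers. Stain permeabilised cells for internal CD4 too. None of this tells you whether donors lost CD4 or negative cells in the input outgrew the rest, which remains unsettled.
6. Convert events to cells per organ with your beads, then divide total lung donors by total node donors for each mouse.
7. Report granzymes and peptide-induced cytokines for all donors and both subsets.

To compare killing, sort both subsets and culture each for 16 hours, at ten effectors per target, with a 1:1 mix of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Compare the surviving target ratio with effector-free wells. The negative subset kills peptide-loaded B cells better, though it isn't established that it kills tumour cells or is needed for tumour control.

Choose your next project from the all-donor ratio and profile.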